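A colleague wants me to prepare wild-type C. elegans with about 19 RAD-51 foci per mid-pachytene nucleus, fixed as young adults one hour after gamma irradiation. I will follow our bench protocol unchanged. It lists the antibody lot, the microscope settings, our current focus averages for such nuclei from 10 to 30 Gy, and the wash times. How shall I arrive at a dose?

I would normally look it up, which means relying on someone else's numbers. Those distort a prediction when they describe a different sort of case. Break yields from crossover markers and mammalian cells can promise triple the roughly 0.7 foci gained per Gy in these nuclei. The gap is unexplained and not consistent across labs, so anyone using those yields should check by counting.

For that trouble to arise, something must be carried between systems. Our averages are direct focus counts, with my strain, stage, timing and imaging, and no break yield enters anywhere. I will interpolate to 19 foci from the bench protocol and irradiate at that dose.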